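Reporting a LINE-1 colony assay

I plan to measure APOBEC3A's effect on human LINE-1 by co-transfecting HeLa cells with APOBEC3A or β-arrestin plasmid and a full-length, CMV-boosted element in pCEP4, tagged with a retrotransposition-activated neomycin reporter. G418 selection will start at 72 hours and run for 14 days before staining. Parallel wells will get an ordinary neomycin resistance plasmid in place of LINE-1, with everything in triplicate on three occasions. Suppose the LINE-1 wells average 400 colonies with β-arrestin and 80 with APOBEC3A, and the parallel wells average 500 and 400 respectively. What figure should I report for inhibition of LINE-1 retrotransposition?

Let's put both comparisons on the board. With APOBEC3A, the LINE-1 wells keep 80 of 400 colonies, or 0.20. The ordinary neomycin wells keep 400 of 500, or 0.80. That second loss captures general effects on survival, growth and plasmid-borne resistance, so we divide it out and get 0.25.

Now suppose that number turned out wrong even though the controls behaved. Working backwards, staining and G418 selection are shared, so we need something peculiar to the LINE-1 arm. Its donor is a large episome that must be transcribed and translated, whereas the control only has to establish a small resistance cassette. APOBEC3A could damage the larger plasmid more, or add to the stress from LINE-1's endonuclease. To explain the whole result, these would have to remove three quarters of the remaining colonies while the control loses only a fifth. Even a target three times larger, at the same damage rate, would retain roughly half its activity, well above the 0.20 we see. Some contribution is possible, but the mild control loss argues against it dominating.

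The other unseen step is reverse transcription. APOBEC3A could edit the new neomycin cDNA, leaving insertions that exist but confer no resistance. Would that mislead us? It would require most of the missing events to integrate with a disabling mutation, whereas uracil-containing intermediates are also liable to be degraded. Either way, the enzyme is attacking the retrotransposition intermediate, and our assay measures productive events. It limits what we say about mechanism without changing the calculation.

We should report about 75% inhibition, meaning that retrotransposition falls to 25% of the β-arrestin control, or fourfold, after correction for general colony loss. We calculate that corrected ratio within each of the three experiments and give its mean and spread, showing the raw 80% reduction and the 20% control reduction alongside.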